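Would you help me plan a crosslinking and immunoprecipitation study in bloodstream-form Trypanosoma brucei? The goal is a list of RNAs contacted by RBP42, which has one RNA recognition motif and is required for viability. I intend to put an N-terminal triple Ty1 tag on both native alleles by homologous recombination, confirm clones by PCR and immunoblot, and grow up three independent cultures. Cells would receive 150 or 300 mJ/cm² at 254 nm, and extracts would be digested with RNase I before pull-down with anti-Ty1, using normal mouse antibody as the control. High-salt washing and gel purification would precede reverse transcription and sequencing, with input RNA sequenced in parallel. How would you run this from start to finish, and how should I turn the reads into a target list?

Let's first ask whether the tag could distort RBP42. Because the protein is essential and both alleles are tagged, a serious defect should prevent normal growth. Subtle changes remain possible, but healthy clones with no untagged allele make a misleading list unlikely.

We could also mistake abundant RNAs for targets, but stringent washing, gel purification, control antibody and input address that well.

So we proceed as planned. We confirm growth, harvest log-phase cells, and promptly irradiate a thin layer in cold, glucose-containing buffered saline, keeping an unirradiated control. We choose the lower UV dose if yield suffices, lyse, and titrate RNase I towards roughly 30–80 nucleotide fragments. After pull-down and high-salt washing, we dephosphorylate, ligate an adapter, run the gel, transfer, and excise the region just above RBP42, doing likewise for size-matched input and control antibody. Proteinase K releases the RNA for reverse transcription and libraries carrying unique molecular identifiers.

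We then trim, map to our strain's genome with UTR annotations, deduplicate, and group multicopy genes. The nucleotide just upstream of each cDNA truncation marks a crosslink. Our targets are transcripts with peaks enriched over input and control antibody, at a 5% false discovery rate, in at least two of three cultures.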